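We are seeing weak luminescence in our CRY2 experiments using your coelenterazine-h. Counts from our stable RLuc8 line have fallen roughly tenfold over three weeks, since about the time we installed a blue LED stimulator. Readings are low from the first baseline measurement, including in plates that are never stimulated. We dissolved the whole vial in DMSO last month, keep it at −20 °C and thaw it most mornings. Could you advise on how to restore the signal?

The most likely cause is that the coelenterazine-h stock has oxidized. It is unstable in DMSO, even at −20 °C, and daily thawing adds air and moisture. Low baselines in unstimulated plates argue against the LED, unless its light reaches your substrate on the bench. Unfortunately, degraded stock cannot be rescued, so you will need a fresh vial.

To prepare and store it:

- Dissolve the powder at about 1 mg/mL (roughly 2.5 mM) in anhydrous ethanol or methanol, ideally degassed and lightly acidified with HCl to slow oxidation.
- Store single-use aliquots in tightly sealed, light-protected tubes at −80 °C, under argon or nitrogen if available. Aim to use them within about a month, and keep longer-term supplies as dry powder.
- Dilute just before use to a final 5 µM in HBSS or a similar serum-free buffer, since serum increases autoxidation. Discard leftovers.
- Keep solutions wrapped in foil and away from the stimulator, and read at a consistent time after addition.

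To confirm the cause, compare old and fresh substrate at the same nominal concentration on one unstimulated plate, with three wells each and cell-free blanks. If fresh substrate restores your earlier counts, the old stock was responsible.

If both read low, check these next:

- The line may be losing RLuc8 expression. Compare it with an early-passage thaw at equal cell numbers, and return to that stock under selection if it is brighter.
- The reader may have been altered when the stimulator was installed. Compare gain, integration time, filters and read height with an older run, and look for anything obstructing the light path. Reading the same plate on another instrument is a quick check.

Once the signal is back, you may see dips after stimulation because seconds of light near 440 nm can suppress RLuc8 emission for up to about two minutes, which can also inflate a BRET ratio. Use the shortest effective pulses, starting with 100 ms at 490 nm if your stimulator allows, and include illuminated RLuc8 cells without CRY2 to check for this.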